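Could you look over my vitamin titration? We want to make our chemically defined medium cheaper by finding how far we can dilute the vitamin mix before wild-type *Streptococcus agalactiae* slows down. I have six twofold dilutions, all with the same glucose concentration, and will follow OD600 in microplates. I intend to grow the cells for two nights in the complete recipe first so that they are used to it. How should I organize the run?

Replace those two overnights with one in Todd Hewitt broth. Defined medium can enrich mutants of the fatty acid synthesis repressor FabT within one to three cultures, so you could end up tailoring your recipe to a mutant.

Start three colonies separately, refresh them in Todd Hewitt to an OD600 near 0.4, and keep reference pellets. Wash twice in defined medium lacking vitamins and sugar, then inoculate at 0.05. Include vitamin-free wells to reveal carryover. Skip the first one or two doublings when fitting log OD. If the slope never settles, add only a same-day step of two or three doublings in the test medium.

Sanger sequence *fabT* from the reference pellets and from whole endpoint populations at each dilution. At a double peak, the mutant fraction is roughly mutant height divided by both heights combined. Variants under 15–20% may be invisible.

Evidence for this selection is limited to one strain background and recipe. To test yours, sequence triplicates after one and three passages in each medium.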